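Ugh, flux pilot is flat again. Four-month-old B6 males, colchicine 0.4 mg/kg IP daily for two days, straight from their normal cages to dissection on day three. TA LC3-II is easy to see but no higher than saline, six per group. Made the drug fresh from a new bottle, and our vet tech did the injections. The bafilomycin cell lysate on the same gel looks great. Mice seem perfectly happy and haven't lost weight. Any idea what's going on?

My best bet is that your mice were fed. That regimen usually raises LC3-II without fasting, but not in every lab, and the reason is unclear. Fasting during treatment induces autophagy while clearance is restricted, so it may bring out the increase, though you'll need to check that in your colony.

Run saline and colchicine in both fed and fasted mice, about four per group, with fresh bedding, free access to water and a fixed harvest time. Get approval and monitor closely, since fasting for the full 48 hours can cost about 20% of body weight and reach humane endpoints. Start with the final night, lengthening only if needed. A response only after fasting gives you an assay for induced flux, leaving basal flux unresolved rather than absent.

Before using more mice, rule out the drug. Your lysate shows that detection works, but says nothing about the new bottle. Happy mice don't settle it, since this dose is usually well tolerated.

Recheck the arithmetic with the tech: a 25 g mouse needs 10 µg, or 100 µL of 0.1 mg/mL. Weigh enough powder to be accurate, dilute from a stock and protect it from light. Then put the dosing solution on C2C12 cells at about 1 µM for a few hours and stain for tubulin. If the microtubules survive, remake it from another lot. Meanwhile, blot your existing lysates for p62 and try a lighter load, since a saturated LC3-II band can hide an increase.

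If the fasted groups are flat too, try leupeptin at 40 mg/kg IP about an hour before harvest, with liver as a positive control. Don't raise the colchicine dose, because 0.6 mg/kg can be lethal.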